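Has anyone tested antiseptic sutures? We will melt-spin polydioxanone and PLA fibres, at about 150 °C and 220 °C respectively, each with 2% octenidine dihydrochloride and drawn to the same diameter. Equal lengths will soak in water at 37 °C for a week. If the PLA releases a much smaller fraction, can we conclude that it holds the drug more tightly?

Most people would ask about surface area, but matching the diameters and lengths takes care of it. What remains unmatched is the heat that the shared ingredient receives. When processing alters solubility, two products made from one bottle can contain differently soluble material, and the difference gets credited to their matrices.

Your PLA gets the hotter run, so its release could read low because of the water, leading you to infer binding that isn't there.

In printed polymers, about 220 °C can leave octenidine poorly water-soluble but still antimicrobial, possibly from HCl loss. I'd suspect that in spinning too, and wouldn't assume that 150 °C is harmless. Put powder through each heating schedule and measure its solubility at 37 °C in water and in 2 wt% Tween 20, beside unheated drug. Then compare the fibres in enough Tween solution to dissolve triple the load of the less soluble form, with water in parallel. Attribute the gap to retention only if it persists there and you can extract the missing drug from the PLA.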